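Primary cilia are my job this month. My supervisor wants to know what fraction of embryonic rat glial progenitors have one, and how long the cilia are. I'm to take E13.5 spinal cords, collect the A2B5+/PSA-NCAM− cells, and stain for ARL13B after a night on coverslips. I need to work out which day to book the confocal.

The usual approach is to sort and call the product glial progenitors, which goes wrong in embryonic rat dorsal telencephalon because A2B5-bearing neurons make up most of the yield. With that tissue I'd need a week of selection in bFGF first.

My cells will come from spinal cord, though, where the sort delivers the progenitors I want. I can attribute the cilia to them directly. I'll sort on Tuesday, fix and stain on Wednesday, and book the confocal for Thursday to count cilia and measure their lengths.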